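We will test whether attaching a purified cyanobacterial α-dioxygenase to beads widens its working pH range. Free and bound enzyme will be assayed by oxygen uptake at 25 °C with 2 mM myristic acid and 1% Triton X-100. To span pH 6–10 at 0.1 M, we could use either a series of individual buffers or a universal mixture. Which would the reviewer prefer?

The second option keeps the same concentrated additives in every tube, where their influence cannot be seen. At such excess, even weak binding can disable a catalyst. Ascorbate, supplied in bulk as an electron donor, can dissolve the dye aggregates needed for light-driven hydrogen production, probably by replacing their counterions.

Your bulk additive is the buffer. If it suppresses the free enzyme, the baseline range will look too narrow, and any shielding by the beads could pass for improved pH tolerance.

I prefer the individual buffers. Phosphate and some sulfonate Good's buffers, notably PIPES, can remove much of an α-dioxygenase's activity, and a universal mixture can make an enzyme that works well from pH 6 to 9 seem confined to pH 7. Please specify 0.1 M acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. Compare the last two at pH 9 for both enzyme forms, and report any jump without averaging it away.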